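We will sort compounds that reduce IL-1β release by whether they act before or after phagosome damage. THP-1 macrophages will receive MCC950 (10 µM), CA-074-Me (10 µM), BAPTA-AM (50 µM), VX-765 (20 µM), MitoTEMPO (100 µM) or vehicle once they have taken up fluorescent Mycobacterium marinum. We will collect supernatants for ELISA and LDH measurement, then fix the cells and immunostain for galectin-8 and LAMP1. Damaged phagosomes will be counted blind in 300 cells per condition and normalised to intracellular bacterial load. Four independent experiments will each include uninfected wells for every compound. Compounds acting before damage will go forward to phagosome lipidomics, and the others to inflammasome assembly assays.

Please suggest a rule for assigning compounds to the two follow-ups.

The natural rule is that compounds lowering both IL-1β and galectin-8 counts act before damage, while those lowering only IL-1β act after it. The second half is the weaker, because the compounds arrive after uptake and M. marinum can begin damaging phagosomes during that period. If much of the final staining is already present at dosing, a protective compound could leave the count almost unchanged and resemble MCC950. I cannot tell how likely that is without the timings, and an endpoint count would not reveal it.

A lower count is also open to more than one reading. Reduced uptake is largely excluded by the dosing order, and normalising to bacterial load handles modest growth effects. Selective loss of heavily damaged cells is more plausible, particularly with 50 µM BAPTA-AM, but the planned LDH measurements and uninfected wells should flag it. The remaining reading is that damage persists but goes unlabelled. Would anything in this design distinguish that from protection? With one damage marker, nothing would. Galectin-8 binds glycans without calcium, yet binding in a tube does not guarantee recruitment in a treated cell. What happens there has been observed only in limited experiments, and the chemistry would not predict it: BAPTA-AM can almost eliminate galectin-8 from injured macrophage phagosomes that still recruit galectin-3.

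Add a galectin-3 stain and score it across all phagosomes, regardless of their galectin-8 signal. Include wells fixed at dosing, so that you can confirm that damage rises afterwards and compare compounds on that rise. Of the non-toxic compounds that reduce IL-1β, those lowering both markers across the four experiments go to lipidomics. Those leaving galectin-3 undiminished go provisionally to inflammasome assays, since small lesions can escape it. A drop confined to galectin-8 suggests failed recruitment and should not place BAPTA-AM upstream.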